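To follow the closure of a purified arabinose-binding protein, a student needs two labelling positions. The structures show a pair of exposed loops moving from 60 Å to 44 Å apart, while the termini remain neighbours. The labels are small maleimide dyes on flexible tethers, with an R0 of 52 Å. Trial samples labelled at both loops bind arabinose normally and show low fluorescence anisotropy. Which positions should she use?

**1. The labels are small, freely turning dyes. Why does that matter?**

Trouble at moving loops arises when whole fluorescent proteins are inserted and hinder folding or closure. Her labels are small, and binding is intact.

**2. Could the neighbouring termini report closure through rotation?**

That is plausible for tightly tethered fluorescent proteins. Her dyes average over orientations, so she needs a change in distance.

**3. What should she do?**

She should label the loops as usual. With E = 1/[1 + (r/R0)^6], closure should raise efficiency from about 0.3 to about 0.7.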